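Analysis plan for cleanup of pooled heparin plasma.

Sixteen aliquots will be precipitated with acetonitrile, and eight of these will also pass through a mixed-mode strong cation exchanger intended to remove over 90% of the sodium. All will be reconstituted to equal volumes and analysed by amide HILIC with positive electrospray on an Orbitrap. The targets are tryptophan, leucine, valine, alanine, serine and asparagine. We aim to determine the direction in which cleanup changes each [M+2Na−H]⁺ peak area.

Predictions will be assigned by elution position. A blanket prediction of smaller adducts would count sodium only as an ingredient, although it also suppresses ionization. Since area depends on recovery × ionization efficiency × adduct fraction, recovered efficiency can outweigh a reduced fraction.

We will first trace m/z 226.95 to locate sodium and verify its removal. Alanine, serine and asparagine are predicted to gain adduct area if they elute after it. Decreases are predicted only for early, less polar tryptophan and leucine. Valine may remain unchanged.

The primary outcome will be the ratio of mean absolute adduct areas, cleaned over precipitated, with a two-sided confidence interval. Protonated ions will be reported separately, because an adduct-to-protonated ratio can fall while both areas rise.

These predictions have limited support, and suppression is only the probable cause. To examine it, we will infuse labelled targets after the column during extract and solvent injections, then compare 100 × (extract signal / blank signal) − 100 between preparations at each retention time. Larger adducts alone will not count as failed cleanup.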